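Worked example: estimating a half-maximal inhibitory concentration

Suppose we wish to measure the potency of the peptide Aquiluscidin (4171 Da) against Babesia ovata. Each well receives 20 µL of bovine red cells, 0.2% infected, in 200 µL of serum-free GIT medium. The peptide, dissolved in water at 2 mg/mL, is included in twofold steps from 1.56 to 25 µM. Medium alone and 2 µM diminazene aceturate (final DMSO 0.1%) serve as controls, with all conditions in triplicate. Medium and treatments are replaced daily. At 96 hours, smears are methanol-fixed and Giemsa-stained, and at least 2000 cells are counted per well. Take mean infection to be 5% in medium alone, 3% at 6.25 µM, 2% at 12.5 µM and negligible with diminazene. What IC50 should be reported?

Report an IC50 of approximately 9 µM, or about 37 µg/mL, at 96 hours.

Half of the control infection is 2.5%. Infection of 3% at 6.25 µM represents 40% inhibition, and 2% at 12.5 µM represents 60%. The 50% point lies midway between these doses on a logarithmic scale, so the estimate is √(6.25 × 12.5) = 8.8 µM.

Could the water carrying the peptide account for the inhibition? The stock is about 480 µM, so these two doses contribute only 1.3% and 2.6% of the medium volume. That lowers osmolality by roughly 4 to 8 mOsm/kg from about 300 and barely dilutes nutrients that are replaced daily, far too little to halve growth. DMSO at 0.1% is normally well tolerated, and it is present only in the diminazene wells, which do not enter the calculation.

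The rise from 0.2% to 5% in untreated wells shows that the parasites grew well, and diminazene confirms that the assay detects inhibition. Fitting all five concentrations with their replicates would refine the 9 µM estimate and supply a confidence interval.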